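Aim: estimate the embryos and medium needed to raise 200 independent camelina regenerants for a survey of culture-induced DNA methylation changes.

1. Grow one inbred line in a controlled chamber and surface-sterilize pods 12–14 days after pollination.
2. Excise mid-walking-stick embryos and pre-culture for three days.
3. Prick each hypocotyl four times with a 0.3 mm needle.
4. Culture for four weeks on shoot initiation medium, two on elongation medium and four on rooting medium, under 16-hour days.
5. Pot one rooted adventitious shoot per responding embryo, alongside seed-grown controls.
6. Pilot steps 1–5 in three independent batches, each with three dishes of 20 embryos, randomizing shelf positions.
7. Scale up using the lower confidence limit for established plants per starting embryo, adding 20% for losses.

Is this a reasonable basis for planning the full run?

The estimate depends on whether pilot embryos go through the same history as those in the full run. Each is excised, allowed three days to recover, wounded, cultured for ten weeks and then moved into soil and drier air. Desiccation, lethal pricking, ageing medium, failed rooting and transplant shock could all reduce yield. Because the pilot includes every step and counts established plants per starting embryo, those losses are already captured.

An embryo also continues developing during pre-culture and retains its original shoot apex, which could produce an ordinary seedling shoot. Counting that would inflate regeneration. However, the plan specifies adventitious shoots, and those arising at hypocotyl wounds can be distinguished by position. Shoots from one wound might share a cell lineage, but keeping only one per embryo preserves independence.

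Wounding, medium exposure and acclimatization may each affect methylation. That would complicate attributing changes to a single step, but all belong to the regeneration process being surveyed, and seed-grown plants of the same inbred line provide a sensible baseline. None of this alters the resource calculation.

The pilot uses 180 embryos in nine dishes. Three batches give only a rough picture of variation between batches, but planning from the lower confidence limit and adding 20% provides a reasonable cushion. As a purely illustrative estimate, a lower limit of 25% would require 800 embryos, rising to 960 with the allowance, or 48 dishes. At roughly 25 mL per dish, that is about 1.2 litres for each stage at that density, with elongation and rooting volumes scaled from actual pilot use. The allowance partly duplicates losses already counted, which errs towards spare plants.

Go ahead as planned. The pilot measures the outcome that matters under the intended conditions, so it is very likely a sound basis for planning, and the risk of falling materially short of 200 independent regenerants appears low.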